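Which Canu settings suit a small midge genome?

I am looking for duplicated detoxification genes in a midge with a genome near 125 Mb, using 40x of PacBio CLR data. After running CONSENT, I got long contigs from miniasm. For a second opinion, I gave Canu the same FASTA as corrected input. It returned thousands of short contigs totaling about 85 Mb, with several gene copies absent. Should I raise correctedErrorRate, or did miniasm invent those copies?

Corrected long reads are not interchangeable between assemblers. CONSENT output that suits miniasm can cost Canu an order of magnitude or more in contiguity, plus around a third of the sequence, when Canu's own correction is bypassed. Your missing copies therefore say little about the midge yet.

Rerun Canu on the original CLR reads with every stage enabled before touching correctedErrorRate. Relaxing the filters is an untested remedy.

Also assemble the raw reads with miniasm and polish the result. Correction beforehand can fragment miniasm's output as well, so your present draft may not be its best.

For each assembly, check whether total length and the sum of contigs above 50 kb come near 125 Mb. Compare base accuracy and contiguity, adding NGA50 and misassemblies if you have a suitable reference. Then verify the duplications with raw reads spanning their junctions.

Evidence for this failure is limited, so let the rerun confirm it. Use your full dataset, since small or simulated tests can mask it, and do not assume Canu will win.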